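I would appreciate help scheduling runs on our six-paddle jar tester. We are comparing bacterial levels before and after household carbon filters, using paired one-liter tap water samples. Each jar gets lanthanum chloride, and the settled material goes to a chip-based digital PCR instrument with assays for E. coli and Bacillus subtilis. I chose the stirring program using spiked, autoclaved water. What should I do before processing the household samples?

Most people would carry the settings straight over, perhaps matching the pH of the jars. However, lanthanum can perform well in autoclaved water and concentrate nothing in fresh tap water, and adjustment between pH 7 and 9 does not repair this. Your chip would measure the extract precisely without revealing the loss. The change that matters is adding bicarbonate first, probably because it supplies missing alkalinity.

1. Collect non-autoclaved water from both sides of a filter. Spike it with laboratory strains of each target at 10⁶-10⁷ CFU per liter, and extract an equal spike directly.
2. For each water, fill duplicate jars at 0, 10 and 20 mM added sodium bicarbonate, which means 0, 0.84 and 1.68 g per liter. Plan on 20 mM for routine use, since doses below 10 mM are untested.
3. Once it has dissolved, give every jar 2 mL of 100 mM lanthanum chloride.
4. Run the paddles for 20 minutes, then leave the jars still for 60.
5. Siphon away 900 mL and reserve some. Mix the last 100 mL thoroughly before sampling it.
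6. Measure the target concentration in both portions, however good the flocs look. Percent capture is 100 × F/(F + S), where F and S are concentration times volume for the floc and supernatant portions.
7. Read about 10% as failure and more than 60% as satisfactory. If either portion is negative, capture is unknown, and you should repeat with more spike.
8. Divide F by the directly extracted amount to get the overall recovery needed for estimating original numbers.

Keep separate recoveries for each species and each water, or a capture difference could pass for a filter effect. Experience with this recipe is limited, especially at low counts, so check near your expected levels too. Switch to membrane filtration if capture is inadequate.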